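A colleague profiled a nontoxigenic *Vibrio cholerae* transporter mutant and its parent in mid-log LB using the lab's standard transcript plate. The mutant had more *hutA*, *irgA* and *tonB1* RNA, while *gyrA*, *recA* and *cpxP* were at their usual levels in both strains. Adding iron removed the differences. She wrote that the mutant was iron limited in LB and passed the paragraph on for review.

Expression of *hutA* responds to both Fur and CpxR. When efflux loss activates Cpx in LB, *hutA* rises without the other Fur targets, and either adding iron or stopping siderophore synthesis turns Cpx off. That situation calls for a Fur panel and a *cpxR* deletion. Here, however, *cpxP* is at baseline, so Cpx is not activated, and separate Fur operons rise together. Her iron rescue carries its usual meaning. The paragraph can go forward with its conclusion of iron limitation in LB.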